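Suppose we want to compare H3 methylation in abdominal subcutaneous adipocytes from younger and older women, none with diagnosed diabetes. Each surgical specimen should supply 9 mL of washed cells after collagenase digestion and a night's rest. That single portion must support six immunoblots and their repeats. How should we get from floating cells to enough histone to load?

1. The histone available for blotting equals the starting amount multiplied by the fraction retained at each step. A step earns its place only if we need what it accomplishes.
2. Nuclear isolation provides enrichment. But acid also enriches, because it dissolves histones and precipitates most nonbasic proteins.
3. Assume that isolating nuclei loses histones. Omitting it should then improve recovery.
4. Whole-cell extraction does give two to three times the protein of a sucrose/NP-40 nuclear preparation, about two-thirds histone by staining, with essentially all H3 and most H2B. Acid strength also differs, so step 3 remains a likely explanation.

Acid therefore goes first. Give drained cells five immediate Dounce strokes in 0.33 M H₂SO₄. Try one packed-cell volume, confirming it with H3 and H2B blots of cells and extract at equal cell equivalents. Spin at 250 × g for 10 minutes, discard the oil and rotate everything else for 2 hours at 4°C. Clarify cold at 100,000 × g for an hour. Precipitate the supernatant overnight on ice in 25% trichloroacetic acid, respin and wash four times with ice-cold acetone. Prepare both age groups this way.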